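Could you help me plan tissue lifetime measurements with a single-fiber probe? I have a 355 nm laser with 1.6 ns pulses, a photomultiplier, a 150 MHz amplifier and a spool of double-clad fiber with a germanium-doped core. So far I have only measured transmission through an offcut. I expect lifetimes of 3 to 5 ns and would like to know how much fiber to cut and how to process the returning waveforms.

Cut about 1.6 m, because length is what will separate your signal from the fiber's fluorescence. The two overlap spectrally, which defeats filters. However, when you excite through the inner cladding, the fiber emits chiefly where the light enters. You should see that early spike, a decline, and then the tissue pulse one round trip later, at about 16 ns.

1. Couple into the cladding and minimize light in the core.
2. Identify the tissue pulse by its absence in saline.
3. Set a gate from the low point before it through five to seven lifetimes, about 35 ns of decay for your samples. Admitting the spike would make lifetimes read short.
4. Remove the constant offset and calculate τ = ΣtI(t)/ΣI(t) − t₀ from the gated intensity I. Choose t₀ in each channel so that a known dye reads correctly.
5. Test a second standard, and make sure the spike does not saturate the detector.

Avoid fluorescent glue at the tip, since its light arrives with the tissue's. Only one setup supports this length, so cut a longer piece if saline still shows a tail in the gate.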